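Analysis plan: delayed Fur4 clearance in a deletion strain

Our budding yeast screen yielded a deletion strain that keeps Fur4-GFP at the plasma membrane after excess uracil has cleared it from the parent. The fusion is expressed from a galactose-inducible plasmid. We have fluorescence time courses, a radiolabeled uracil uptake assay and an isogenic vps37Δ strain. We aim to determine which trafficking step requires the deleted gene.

Uracil time courses cannot separate slow internalization from internalization followed by return. We will separate them with cycloheximide, which prevents detectable Fur4 recycling.

All cultures will receive galactose for 90 minutes, then glucose for 20 minutes to limit synthesis without drugs. To verify the block, we will starve vps37Δ cells of carbon for 60 minutes and restore glucose with or without 0.1 mg/ml cycloheximide. We will proceed if surface fluorescence and uptake recover only without the drug.

The deciding comparison starts with Fur4 at the surface. Mutant and parent will each receive either 40 µg/ml uracil or cycloheximide and be followed for two hours. For the cycloheximide cultures, we will plot 100 × uptake / initial uptake on a log scale against time and compare slopes.

A shallower mutant slope will indicate impaired internalization. Matching slopes, with clearance delayed only in uracil, will indicate increased recycling, although a subtle internalization defect would remain possible. Because the triggers differ, we will also check that surface ubiquitination is normal and that the deletion does not worsen the 5-fluorouracil sensitivity of vps37Δ.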